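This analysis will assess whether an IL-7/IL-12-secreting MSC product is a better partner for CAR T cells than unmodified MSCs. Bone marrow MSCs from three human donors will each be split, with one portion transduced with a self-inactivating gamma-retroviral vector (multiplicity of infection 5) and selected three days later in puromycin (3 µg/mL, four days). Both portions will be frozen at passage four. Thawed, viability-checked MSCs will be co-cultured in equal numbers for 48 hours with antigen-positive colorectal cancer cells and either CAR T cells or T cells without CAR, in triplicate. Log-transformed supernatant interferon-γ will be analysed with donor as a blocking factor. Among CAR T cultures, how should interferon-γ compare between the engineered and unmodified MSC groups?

The main driver should be IL-12, which signals through STAT4 and strongly amplifies interferon-γ production in antigen-activated T cells. The tumour cells supply CAR stimulation, and 48 hours allows both increased IL-12 receptor expression and cytokine accumulation. IL-7 adds survival support. Unmodified MSCs supply neither cytokine in comparable amounts and may dampen the response.

Transduction and puromycin selection could themselves change MSC secretion or suppressive capacity, and unmodified cells do not control for that. To explain or reverse the result, however, such changes would have to rival direct IL-12 stimulation. That is unlikely after brief selection with donor, passage and viable cell number matched. An empty-vector control would help assign the effect specifically to the cytokines, but the question concerns the whole product, for which unmodified MSCs are the right comparator.

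Interferon-γ can also induce IDO and PD-L1 in MSCs, creating negative feedback. This operates in both groups and is more likely to limit the increase than erase it within 48 hours.

Among CAR T cultures, interferon-γ should therefore be higher with engineered MSCs, plausibly by severalfold as a rough estimate, with the same direction across all three donors. T cells without CAR should produce much less, although IL-12 may raise their background somewhat. This would support the engineered product as the better partner for cytokine output, while improved tumour killing would need its own measurement.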